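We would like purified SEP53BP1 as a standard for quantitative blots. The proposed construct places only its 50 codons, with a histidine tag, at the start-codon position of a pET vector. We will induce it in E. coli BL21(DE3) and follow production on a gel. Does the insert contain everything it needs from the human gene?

Protein output requires both a transcript and initiation on it, so the necessary upstream sequence follows from the host.

In HEK293T cells, a bare SEP53BP1 plasmid supplies transcript without detectable protein, and the native leader with its AUGs mutated restores output.

Here the host is E. coli, which has neither a nucleus nor cap-dependent scanning. Its ribosomes initiate at the vector's ribosome-binding site, a few bases before the start codon. Inserting 400 human nucleotides would separate the two.

Therefore, clone the ORF alone, as proposed.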